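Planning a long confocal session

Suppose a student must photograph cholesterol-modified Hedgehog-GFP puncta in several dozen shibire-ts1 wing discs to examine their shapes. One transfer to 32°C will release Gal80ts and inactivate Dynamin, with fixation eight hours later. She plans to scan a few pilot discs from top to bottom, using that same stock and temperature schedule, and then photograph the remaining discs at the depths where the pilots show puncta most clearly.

A pilot is a good guide when it shares the conditions that determine where the signal lies. For this fusion under an endocytosis block, those conditions include expression history. Discs that have expressed it all along accumulate it on the basal membranes of receiving cells, in addition to forming puncta. Discs that begin expressing it at the onset of the block show predominantly puncta, with no detectable basal layer. Borrowing planes from the former to study the latter can put the focus beneath most of the visible protein.

In this example, however, the pilot and the main experiment share their construct, induction schedule and block. The pilot also covers the entire thickness, so no level has been excluded in advance. Adding a constitutive series would contribute nothing to the choice.

Ordinary practice therefore applies. The student collects pilot sections at roughly 0.5 µm intervals, identifies the levels with clear puncta, and records their distances from the apical surface. She then photographs the main series at those levels, as planned.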